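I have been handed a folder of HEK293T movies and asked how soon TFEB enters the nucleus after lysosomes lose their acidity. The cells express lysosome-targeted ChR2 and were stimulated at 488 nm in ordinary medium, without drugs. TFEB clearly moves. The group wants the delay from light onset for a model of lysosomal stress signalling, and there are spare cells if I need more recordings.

My clock needs a real pH rise to start it. ChR2 conducts protons, but with V-ATPase running it acidifies these lysosomes, alkalinising them only when the pump is blocked. It moves TFEB anyway, so these movies cannot give that delay.

I will coexpress the lysosomal chloride pump NpHR3.0 with lysosomal pHluorin, stimulate at 594 nm and image with dim 488 nm light. Once I see brightening, expected over one to three minutes, I can time TFEB in matched cells. Whether NpHR3.0 moves TFEB at all remains an open question.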